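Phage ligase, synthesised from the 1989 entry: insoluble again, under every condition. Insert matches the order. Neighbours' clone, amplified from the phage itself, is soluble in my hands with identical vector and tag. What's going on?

My best bet is that the 1989 sequence contains an error, so your gene encodes a different protein from your neighbours'. Matching the order only shows that the synthesis was accurate. Sequences of that age were usually read from gels, where compressions and missed bases were common, and one wrong buried residue, a short frameshifted stretch or a wrong terminus can prevent folding. A real difference between phage isolates is also possible, and has the same fix.

Send both plasmids for whole-plasmid sequencing and align the translated reading frames, from the start codon through the tag to the stop. While you wait, BLAST your protein against newer genomes of the same phage and its close relatives. Wherever they agree with each other and the 1989 entry stands alone, you have a likely culprit. Look closely at both ends, since a misassigned start or premature stop is easy to miss, and check whether the entry has been revised.

If the proteins differ, the quickest fix is to use the neighbours' clone, with their permission. If you need your own version, correct one or two differences by mutagenesis, or reorder from their verified sequence if there are more.

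If the proteins are identical, the next suspect is codon optimisation, assuming you used it, because stronger or faster translation can overwhelm folding. Run total, soluble and pellet fractions from both clones side by side, using fresh transformants of the same strain. Much higher total expression from yours would support this, and switching to the native coding sequence is the remedy. The plasmid sequences will also reveal any unnoticed linker or backbone difference, which you can fix by moving your insert into their backbone with the same junctions.

I'd stop screening expression conditions now. Check that their protein ligates a test substrate before scaling up, and use its sequence as your reference from here on.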